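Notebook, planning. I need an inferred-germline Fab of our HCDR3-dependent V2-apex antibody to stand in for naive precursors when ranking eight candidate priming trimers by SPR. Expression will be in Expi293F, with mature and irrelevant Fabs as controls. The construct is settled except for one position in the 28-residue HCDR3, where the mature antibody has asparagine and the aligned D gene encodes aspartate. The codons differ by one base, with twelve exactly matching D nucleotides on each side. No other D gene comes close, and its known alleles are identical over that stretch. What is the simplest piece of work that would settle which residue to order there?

Ordinarily I would revert a lone mismatch inside a D segment, so the question is how the naive ancestor could nevertheless have carried asparagine. The most direct route is junctional addition, since a 28-residue HCDR3 probably contains plenty of untemplated sequence. But this position has twelve exactly matching nucleotides on each side. For it to be junctional, TdT would have had to recreate one whole flank by accident, at odds on the order of one in seventeen million. Base preferences would shift that figure without making it plausible, and no other D gene is close enough to offer an alternative donor or a convincing fusion.

The donor could instead carry an unrecorded allele. Sequencing their genomic D segment would test that, but the known alleles all agree here, and I have no hint of a variant, such as the same substitution in unrelated rearrangements. I would be proposing a new polymorphism at precisely this base to explain something hypermutation does routinely. Aspartate to asparagine is a G-to-A transition, just what cytosine deamination on the opposite strand produces. Sequencing more lineage members would not necessarily help either, because an early mutation could be shared by all of them.

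The residue might well affect my ranking. Apex antibodies often use acidic loops against the basic V2 surface, and an aspartate can favour sulfation of a nearby tyrosine in Expi293F cells. That makes ordering both versions tempting. Yet SPR on the pair would only tell me which binds better, and binding cannot establish which came first. If asparagine improved affinity, keeping it would probably build a product of maturation into my supposed precursor and flatter the trimers that depend on it.

The alignment I already have is enough, and no further work is needed. I am very confident that this is a somatic substitution within the templated D segment. I will order the Fab with aspartate and go on to the eight trimers with the planned controls.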